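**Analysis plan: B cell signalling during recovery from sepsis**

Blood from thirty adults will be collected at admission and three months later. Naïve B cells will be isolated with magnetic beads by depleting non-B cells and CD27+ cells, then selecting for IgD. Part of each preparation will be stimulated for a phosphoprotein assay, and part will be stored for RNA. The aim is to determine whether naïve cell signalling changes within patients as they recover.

The standard analysis would confirm IgD and CD27 staining and run a paired test. However, those markers cannot reveal memory cells that share the selected phenotype, and their abundance may change with illness.

Such cells can make up nearly a third of computationally gated CITE-seq naïve populations, yet appear much rarer after fluorescence sorting. The reason is unknown and findings differ among laboratories, so we will assess our bead preparations directly.

We will sequence receptors at both visits, recording isotype and mutations per sequence. Switched or heavily mutated sequences will count as probable contaminants, while those with only one or two mutations will be reported separately. We will count unique rearrangements to limit inflation by plasmablast transcripts.

If contamination differs between visits, we will fit the paired model with and without it. An effect that disappears will require single-cell confirmation before being called intrinsic.

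Further sorting on CD20, CD21 and CD24 will be piloted only if contamination is shown. It lowers recovery, is supported only computationally, and would not remove the need to compare contamination across visits.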